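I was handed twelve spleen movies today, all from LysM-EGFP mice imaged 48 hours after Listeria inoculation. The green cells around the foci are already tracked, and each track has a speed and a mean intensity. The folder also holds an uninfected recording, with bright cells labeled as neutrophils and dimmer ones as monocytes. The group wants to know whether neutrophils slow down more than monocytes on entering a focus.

Before comparing speeds, I need to know whose tracks these are. Copying the uninfected labels is tempting, but in established splenic Listeria infection the two cell types carry similar amounts of EGFP. I should expect largely overlapping histograms, with the resting severalfold ratio close to one. Splitting by intensity would give me two mixtures and could hide a real difference in speed.

The evidence for this convergence is limited and qualitative, so I will measure it under our conditions.

1. I will run uninfected and infected reporter spleens at identical cytometer settings, using the movies' dose and 48-hour time point.
2. Leaving EGFP out of the gates, I will divide CD11b-positive cells into Ly6G-positive, Ly6C-intermediate neutrophils and Ly6G-negative, Ly6C-high monocytes.
3. For each mouse, I will divide the neutrophil median EGFP by the monocyte median. I will also bin both histograms identically, scale each to sum to one, and add the smaller value in every bin. Half that overlap is the lowest error brightness could achieve for equally common populations.
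4. I will confirm that the uninfected peaks separate. If they do, and the antibodies still resolve both infected populations, merged peaks are probably biological. Comparing each population with its baseline will tell me whether monocytes brightened, neutrophils dimmed, or both.
5. If overlap is substantial, I will pool the tracks and report the speed of myelomonocytic cells.

I should tell the group today that these movies can probably show only whether green cells as a whole slow down. Comparing subsets would take new recordings with a second label, or a depletion whose selectivity we have verified by surface staining. I can name a cell from its brightness only in conditions where independent markers have confirmed the separation.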